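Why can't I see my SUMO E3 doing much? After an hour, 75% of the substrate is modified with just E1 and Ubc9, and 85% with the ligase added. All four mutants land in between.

Most likely your reaction is too close to completion without the E3. Ubc9 recognises consensus SUMO sites directly, so with enough enzyme and time it does the job alone. Even a large rate increase can then shrink to 75% versus 85%, and you can't rank mutants within that gap.

Lower the Ubc9 and sample earlier. Try 10, 30, 100 and 300 nM Ubc9, with and without about 100 nM wild-type E3, using 50 to 100 nM E1, 1 to 2 µM substrate, 10 µM SUMO, 2 mM ATP and 5 mM MgCl2 at 30 °C. Start with ATP and quench aliquots in reducing SDS buffer at 2, 5, 15 and 60 minutes. Look for a condition giving under 5% modification without E3 and 20 to 30% with it. Then compare initial rates for all four mutants there, checking that doubling the wild-type E3 roughly doubles the stimulated rate.

If the background drops but stimulation stays weak, the next suspect is too little active ligase. Titrate it from 10 nM to 1 µM and test a known substrate. Automodification is another useful sign of activity, although it doesn't prove the prep is fully functional. If the protein looks inactive, check for aggregation by gel filtration and make a fresh batch. For a PIAS or Siz family ligase, keep it reduced and avoid EDTA, since the SP-RING needs zinc.

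If the ligase works on the control, your substrate may gain little from it under these conditions. Try the other SUMO paralogue and include any partner needed for recognition, as DNA loading helps with PCNA. The fallback is a single-turnover assay, in which you precharge Ubc9, stop recharging with apyrase, and follow transfer over seconds to minutes.

When quantifying, include all the SUMOylated species and look at the top of your existing gel. An E3 can add extra sites or chains while barely changing the amount of unmodified substrate.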